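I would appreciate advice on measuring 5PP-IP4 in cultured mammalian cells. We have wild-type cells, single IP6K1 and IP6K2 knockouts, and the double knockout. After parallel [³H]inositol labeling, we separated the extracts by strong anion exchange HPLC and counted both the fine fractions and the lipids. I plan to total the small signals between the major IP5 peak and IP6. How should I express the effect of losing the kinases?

Split that region before totaling anything. Its earlier peak, I(2,3,4,5,6)P5 or the enantiomer I(1,2,4,5,6)P5, can rise after IP6K loss while the later 5PP-IP4 peak falls. Pooling them masks the loss.

1. Locate both with standards. Recombinant IP6K1 makes the earlier compound from labeled IP6 and ADP, and the later one from labeled I(1,3,4,5,6)P5 with an ATP-regenerating system.
2. Use the double knockout, since single knockouts retain IP6K activity. Confirm that IP6K3, IP7 and IP8 are undetectable.
3. Integrate each peak separately and divide by lipid counts.
4. Calculate the knockout-to-wild-type ratio, R, at the 5PP-IP4 position in at least three experiments. The IP6K-dependent share is 1 − R.

That share can be most of the peak, even without treatment. Expect a remnant, apparently a co-eluting species, and call it unidentified. It does not by itself show failed editing. The formula assumes this species stays constant and understates the share if it rises. Evidence for this pattern is limited to one line and separation method, so rely on your own R.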